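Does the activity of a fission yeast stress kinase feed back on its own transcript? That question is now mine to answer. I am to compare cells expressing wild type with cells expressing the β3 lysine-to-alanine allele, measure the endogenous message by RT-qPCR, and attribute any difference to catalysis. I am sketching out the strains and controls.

The allele meant to represent zero activity comes with no activity measurement. Its counterpart in one Trypanosoma brucei DYRK is approximately half active in vitro, despite a dominant phenotype resembling gene loss. If ours retains activity too, an unchanged transcript could conceal feedback. I will compare immunoprecipitated mutant and wild type with a mock pull-down, using equal enzyme by blot, fixed ATP and linear reaction times. The allele goes into the qPCR experiment only if it is near mock with wild type well above. If it stays high, I will assay other catalytic mutants first.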